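When a little activity is enough to produce a full result, the result tells you little about how much activity remains. Take platelets spreading on glass. Inhibit their myosin motors until they pull half as hard, and their shape barely changes, probably because building that shape takes very little myosin. Judging by outline, you would call them healthy.

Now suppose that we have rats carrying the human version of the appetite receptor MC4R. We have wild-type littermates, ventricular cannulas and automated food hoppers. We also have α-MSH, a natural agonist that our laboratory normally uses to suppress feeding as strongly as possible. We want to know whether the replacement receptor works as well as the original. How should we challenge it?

If we borrow the laboratory's habit, we drive the response to its maximum, where spare capacity covers for weakness. Think of feeding as the platelet's outline and receptor signalling as its pull. We could certify a poor receptor. With platelets you change what you measure, but here we can turn down the stimulus.

In mice, human MC4R can look normal with about 200 pmol of α-MSH, well below customary nanomole doses, and fail with about 40 pmol. For rats, that is grounds to check, and we must find our own amounts. So step down three- to fivefold in wild-type littermates to the last dose that reliably works. Compare genotypes with vehicle, that dose, and five times more of the same peptide. If the gap appears only at the lower dose, you have found reduced sensitivity.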